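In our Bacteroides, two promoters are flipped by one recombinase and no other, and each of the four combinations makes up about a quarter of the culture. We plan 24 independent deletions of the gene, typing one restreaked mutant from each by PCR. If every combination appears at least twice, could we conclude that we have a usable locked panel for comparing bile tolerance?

Best answer: Continued flipping is the obvious fear, but you are removing the only enzyme that does it.

Your design lets chance decide which states get preserved. That goes badly when one state dominates or the clones share a founder, because they then mostly repeat each other. With strongly skewed promoters, people have to resupply the recombinase on a replicating plasmid and cure it to reach the rare combinations.

You have no rare combinations, and each mutant is a separate draw. The chance of missing any particular type in 24 draws is about one in a thousand, so a full set is just what you should expect. Yes, that result would give you your panel, with independent isolates of each type. Make the deletions directly, do the ordinary strain verification, freeze at least two isolates per combination, and go on to the bile assays.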